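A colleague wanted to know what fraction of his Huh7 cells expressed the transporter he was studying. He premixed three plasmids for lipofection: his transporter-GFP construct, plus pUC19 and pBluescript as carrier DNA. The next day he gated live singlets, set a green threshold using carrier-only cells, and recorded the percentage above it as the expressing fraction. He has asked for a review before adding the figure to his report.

Cells given a plasmid mixture often express only some of its members. That matters when an experiment needs several plasmids expressed in the same cell, in which case each needs its own reporter and cells must pass every gate.

Here, two of the three plasmids are carrier DNA and supply no required protein. The only protein of interest carries GFP itself, and the carrier-only cells provide the right background. His analysis stands. He should report GFP-positive live singlets divided by all live singlets as the fraction detectably expressing the transporter.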